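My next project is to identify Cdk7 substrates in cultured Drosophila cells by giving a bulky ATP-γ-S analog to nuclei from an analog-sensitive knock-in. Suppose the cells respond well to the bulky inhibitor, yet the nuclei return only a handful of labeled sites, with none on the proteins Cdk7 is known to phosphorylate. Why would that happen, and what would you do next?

A kinase can be inhibitable and still label too little for mapping. Human CDK12 behaves this way in HCT116 nuclei, where the knock-in misses its known substrate. Expressing more of the analog-sensitive kinase uncovers that substrate and gives around four times the candidates. The enzyme may be too scarce, or its sites may already carry phosphate, but neither explanation has been tested. For fly Cdk7, adding kinase would be an extrapolation, so work through it this way.

Give analog to matched amounts of knock-in and wild-type nuclei, alkylate, and blot for thiophosphate ester. Include a thiophosphorylated protein, and repair the assay first if that lane is blank. The blot tells you whether labeling is weak, without telling you why. If the knock-in is far above wild type, run a mass spectrometry pilot, and keep the line unchanged if known substrates appear.

If it is barely above wild type, or known substrates with detectable peptides are absent as you suppose, make the key change: express additional Flag-tagged analog-sensitive Cdk7 in the knock-in cells. Check its level by immunoblot and its association with cyclin H by Flag purification and mass spectrometry.

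Start from the CDK12 conditions, which are 100 µM 6-PhEt-ATP-γ-S in hypotonic buffer with 2 mM MgCl₂ and 0.5 mM MnCl₂, at 30°C for two hours. Digest 1 mg of protein, enrich the thiophosphorylated peptides and identify them. Keep sites common to two biological replicates, minus anything from wild-type nuclei with analog or overexpressing nuclei with plain ATP.

Surplus kinase risks false targets, so compare the list with phosphoproteomics of inhibited cells at native Cdk7 levels, allowing for compensation by related kinases. With CDK12, fewer than half of the sites decrease. Leave unchanged sites open, and test your most important responders with purified Cdk7 complex to see whether it phosphorylates them directly.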